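A hasty reader of an activity gel can give a feeble enzyme credit for its neighbour's work. Human SOD1 tagged with EGFP is heavier than a mouse cell's own SOD1, yet the two can overlap on a native gel, where charge and shape also count. Weak variants are probably flattered most.

Blots of brain extract invite a similar error. Secreted amyloid precursor protein travels almost level with its full-length parent, so an antibody recognising both can overstate secretion. In each case, one position has several occupants and the expected one gets all the credit.

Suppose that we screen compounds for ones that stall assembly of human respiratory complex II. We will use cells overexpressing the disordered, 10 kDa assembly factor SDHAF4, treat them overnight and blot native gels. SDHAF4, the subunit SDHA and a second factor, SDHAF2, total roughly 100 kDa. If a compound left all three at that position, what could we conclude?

We could say only that they travel together. The 100 kDa band corresponds to the crowded spot on those other gels, and the three-protein complex is the expected occupant. Here, though, it may be absent altogether. SDHA complexes containing SDHAF4 can run near 150 kDa, while SDHAF4 alone can form a ladder of self-assemblies with a rung near 100 kDa. Where that holds, the band is probably SDHA–SDHAF2, perhaps with free SDHA, beside unattached SDHAF4. We would blame the compound for blocking the wrong step.

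More selective antibodies won't help, since all three proteins really are there. Laboratories also report differing positions, so check on your own gel. Run each purified protein alone at several dilutions. Reconstitute both SDHA pairs and the trio, verify their contents, and keep them at 4 °C. Load these beside the treated extract and blot whole lanes for all three proteins. Claim a trapped trio only if the band matches that standard and both factors co-precipitate with SDHA from the treated cells.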